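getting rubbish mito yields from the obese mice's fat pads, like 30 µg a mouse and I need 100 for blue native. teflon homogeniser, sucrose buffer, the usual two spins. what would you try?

My bet is that you're losing mitochondria in the fat cake and in unbroken tissue. Obese white fat also has few mitochondria per gram, so I'd improve recovery and plan on pooling.

1. Get the fat out early. Mince fresh pads finely, homogenise in about five volumes of buffer and spin at 700 × g for 10 minutes at 4°C. Draw the liquid from beneath the cake with a needle, filter through gauze and pellet at 10,000 × g for 15 minutes.
2. Re-extract what you'd normally discard. Rehomogenise the cake and first pellet, clear again and combine the supernatants. Try a glass Dounce if the Teflon just smears the tissue.
3. Add 0.5 to 1% fatty-acid-free BSA to protect the membranes. Wash twice without it before assaying protein, using fresh tubes to leave the grease behind.

On the next prep, blot equal proportions of each fraction for citrate synthase. Signal in the cake or first pellet calls for more re-extraction, while lots in the final supernatant means you're homogenising too hard.

If little is being lost, pool four mice per sample, keeping to one depot and counting each pool as one replicate. You may also need less than you think, since 20 to 30 µg per lane is usually enough for blue native followed by immunoblotting. Just keep the detergent-to-protein ratio constant.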